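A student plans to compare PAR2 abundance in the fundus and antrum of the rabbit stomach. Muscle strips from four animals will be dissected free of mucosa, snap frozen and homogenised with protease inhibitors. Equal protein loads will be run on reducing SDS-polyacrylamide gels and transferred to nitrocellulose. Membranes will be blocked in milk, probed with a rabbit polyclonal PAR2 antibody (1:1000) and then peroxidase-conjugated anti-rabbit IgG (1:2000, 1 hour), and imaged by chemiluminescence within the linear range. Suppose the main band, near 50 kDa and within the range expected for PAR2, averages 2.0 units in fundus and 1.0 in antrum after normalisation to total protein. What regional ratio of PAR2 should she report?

Equal loading, total protein normalisation and imaging within the linear range make it reasonable to say that the band is twice as strong in fundus. Turning that into a PAR2 ratio requires the band to be PAR2.

Could it be an unrelated rabbit protein? A polyclonal antibody can always cross-react, but here there is a more definite candidate that needs no fault in the primary at all. The tissue is rabbit, and the secondary antibody recognises rabbit IgG. Muscle strips contain the animal's own IgG in their blood vessels and interstitial fluid, and removing the mucosa does not remove it. On a reducing gel, that IgG separates into light chains near 25 kDa and heavy chains near 50 kDa. The secondary will bind the heavy chains directly, exactly where she is measuring, and milk blocking will not prevent this specific binding.

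The contribution is unlikely to be small. Plasma contains roughly 10 mg of IgG per mL, so even a little retained fluid should supply far more IgG than there is of a scarce receptor such as PAR2. Nor can it be assumed to cancel between regions. Fundus and antrum may retain different amounts of blood and interstitial fluid, which could create the whole twofold difference, while an equal IgG background would make a real PAR2 difference look smaller.

She should probe a duplicate blot with secondary alone, where the 50 kDa band will very probably persist. She should then repeat the comparison with a directly labelled primary, a secondary that recognises only native IgG, or a primary from another species with a cross-adsorbed secondary, confirming specificity with PAR2-positive and PAR2-negative controls.

She should report no PAR2 ratio from this blot. The 2:1 value describes a band that is probably largely endogenous IgG heavy chain.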